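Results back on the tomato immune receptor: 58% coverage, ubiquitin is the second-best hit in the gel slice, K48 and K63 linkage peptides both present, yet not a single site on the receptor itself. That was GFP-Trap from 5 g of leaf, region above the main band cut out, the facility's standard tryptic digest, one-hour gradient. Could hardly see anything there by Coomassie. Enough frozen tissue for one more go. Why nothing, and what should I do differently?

Most likely you had too little modified receptor. It is spread over several lysines, whereas every chain yields the same linkage peptides, making those much easier to detect. Sites may also lie in the missing 42%, or the chains may belong to a co-purifying protein.

First, have the data searched again with three or four missed cleavages and diglycine on lysine, serine, threonine and the protein N-terminus. Include cysteine if no thiol reducing agent was used. Check which lysines went uncovered. Then:

1. Use all the tissue, ideally 20 g or more, with fresh 20 mM chloroacetamide, 50 µM PR-619 and protease inhibitors. Avoid iodoacetamide, which can mimic diglycine.

2. Scale up the GFP-Trap and wash harshly, including 1 M salt and 4 M urea. Blot 2% for ubiquitin, since a surviving smear supports direct attachment.

3. Digest on the beads to avoid gel losses. If uncovered lysines fall in awkward tryptic peptides, digest a portion further with Glu-C.

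4. Keep 10%, enrich the rest with anti-K-ε-GG antibody, and run both on two-hour gradients. The unenriched portion retains any surviving non-lysine sites, though heat and overnight alkaline digestion can deplete these. If material allows, consider digesting some beads with Arg-C Ultra and Lys-C instead (3 hours, pH 5, 37 °C). This spares esters, but better diglycine recovery is unproven, so compare it with the tryptic digest.

Rehearse the enrichment on ordinary leaf first. If you only have another 5 g, I'd skip enrichment and run the on-bead digest directly. Should sites still elude you, test clustered lysine-to-arginine mutants by transient expression in Nicotiana benthamiana.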